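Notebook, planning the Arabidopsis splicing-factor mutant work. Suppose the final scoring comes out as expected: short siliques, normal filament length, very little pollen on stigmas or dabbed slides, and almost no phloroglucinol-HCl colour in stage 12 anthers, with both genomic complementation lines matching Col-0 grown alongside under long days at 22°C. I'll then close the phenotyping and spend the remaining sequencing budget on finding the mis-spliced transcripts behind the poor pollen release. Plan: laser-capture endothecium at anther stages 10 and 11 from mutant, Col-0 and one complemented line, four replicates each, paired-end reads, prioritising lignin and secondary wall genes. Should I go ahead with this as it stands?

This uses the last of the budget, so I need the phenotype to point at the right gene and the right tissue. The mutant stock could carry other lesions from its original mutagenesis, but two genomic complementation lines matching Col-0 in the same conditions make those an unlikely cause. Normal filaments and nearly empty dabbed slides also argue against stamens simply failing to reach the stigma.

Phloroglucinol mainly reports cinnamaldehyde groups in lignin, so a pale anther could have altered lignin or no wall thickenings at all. Those have different consequences, because a wall with few of those groups could still be thickened, lignified and able to open the anther. So does anything in my scoring show that the anthers stay shut? Bare stigmas, empty dabs and short siliques would look the same if they opened on time and the pollen had aborted inside. Complementation cannot separate these either. A splicing factor has many targets, and restoring it would rescue both staining and fertility even if the two were unrelated.

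The cause of the poor release is therefore undetermined. If the pollen is dying, I risk spending everything on endothecium, finding mis-spliced wall transcripts that explain only the colour, and missing a failure in the tapetum or the grains themselves.

I will hold the sequencing and make two comparisons with Col-0. Toluidine blue sections across stages 11 to 13 will show whether the septum and stomium open on schedule, and Alexander staining of intact anthers will show whether the grains are filled or collapsed. If good pollen is trapped in closed or late-opening anthers, the endothecium capture goes ahead. If the anthers open around aborted grains, I will redirect it to where and when the pollen fails, and report the staining as a separate trait.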